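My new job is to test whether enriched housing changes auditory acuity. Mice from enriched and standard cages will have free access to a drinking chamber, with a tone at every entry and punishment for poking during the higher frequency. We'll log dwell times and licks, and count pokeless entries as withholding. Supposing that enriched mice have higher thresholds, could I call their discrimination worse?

I'd be compressing different behaviours into one number, which lets one hide a response in another. Fungal pellet scores do this when growing raggedness conceals improving roundness.

For me, the concealing ingredient is split-second visits, probably mostly not attempts to drink. They raise false alarms and flatten d′. If enriched mice make more of them, I could mistake exploration for poor hearing.

So I'll first plot each group's safe-visit durations and look for a brief, pokeless peak. If I find one, I'll set a cutoff covering it before calculating d′, and exclude shorter visits for both tones equally. Some will be real avoidance, so I'll report both versions, and claim poorer discrimination only if the difference survives in each.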